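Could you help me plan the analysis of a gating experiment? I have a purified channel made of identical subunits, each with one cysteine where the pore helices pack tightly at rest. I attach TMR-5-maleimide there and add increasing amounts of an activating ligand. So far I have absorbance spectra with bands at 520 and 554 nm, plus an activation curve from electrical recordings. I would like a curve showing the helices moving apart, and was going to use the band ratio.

Base that curve on fluorescence anisotropy, because the band ratio could point the wrong way. The 520 nm band comes from dark H-dimers, in which two dyes lie face to face. Your dye has almost no linker, so packed helices may hold neighbors close while preventing that alignment. Opening can release them to stack more. Energy transfer between identical dyes, called homo-FRET, needs no stacking. It has an R0 of about 44 Å for TMR and lowers anisotropy, so separation raises anisotropy.

1. Make a sparse batch at 0.05–0.1 dye per subunit and a heavy batch at 0.4–0.6. With n subunits and labeling fraction p, the share carrying k dyes is C(n,k)p^k(1−p)^(n−k). Labeled channels should mostly have one dye in the first batch and several in the second.

2. Titrate both, collecting A520/A554, mean emission wavelength and polarized intensities. Compute r = (IVV − G·IVH)/(IVV + 2G·IVH), where G = IHV/IHH and the letters denote vertical or horizontal excitation, then emission.

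3. Confirm that sparse r barely moves, which excludes direct effects on the dye. The gap between the batches then reports proximity, narrowing as the sites separate.

4. Verify that mean lifetime holds steady across batches and ligand concentrations. Quenching or transfer to dark dimers can shorten it and raise r without any separation.

5. Fit anisotropy decays with two exponentials, sharing the slow tumbling time between batches at each concentration. Missing initial anisotropy in the heavy batch indicates transfer too fast to resolve.

6. Fit a separate sigmoid to each readout and compare the midpoints with your recordings. Favor anisotropy, but do not derive distances without modeling dimers and mixed labeling.

Increased stacking on opening rests on narrow evidence, and its mechanism is unproven. Check the ratio in known closed and open states, then use it as an empirical marker of those states.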